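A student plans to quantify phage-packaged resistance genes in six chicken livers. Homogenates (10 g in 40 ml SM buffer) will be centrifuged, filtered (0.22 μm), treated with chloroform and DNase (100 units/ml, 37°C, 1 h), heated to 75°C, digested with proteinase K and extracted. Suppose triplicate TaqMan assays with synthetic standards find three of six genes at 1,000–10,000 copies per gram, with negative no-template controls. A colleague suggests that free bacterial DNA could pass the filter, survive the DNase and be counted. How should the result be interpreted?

Your colleague is right that free DNA can pass a 0.22 μm filter, and the no-template controls say nothing about that route. The question is how much would survive the next steps. Filtration removes intact bacteria, chloroform disrupts membrane vesicles that could shelter DNA, and the DNase acts before heat and proteinase K open the capsids. An hour at 100 units/ml is a substantial treatment, SM buffer supplies magnesium, and a single cut within the amplicon is enough to prevent its detection.

If digestion removes roughly 99.9% of exposed targets, your signal would require one to ten million free copies of each gene per gram. That is a lot for fresh liver, where bacterial numbers are usually modest, only some bacteria carry a given gene, and most of their DNA leaves with the cells. Liver could make digestion less efficient, because it contributes abundant host DNA and actin, which inhibits DNase I. However, centrifugation and chloroform remove or denature part of that material, and the tissue brings nucleases of its own. Carryover would need both a sizeable free pool and poor digestion, so I consider it the less likely explanation. You can check it cheaply by spiking a portion of filtrate with an unrelated DNA before the DNase step and confirming that it disappears.

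I would interpret the result as three resistance genes present in DNase-protected particles, most probably phage capsids, at about 1,000–10,000 recovered copies per gram. The figures are approximate, since synthetic standards do not correct for extraction losses, and the other three genes are simply below detection. The result supports packaging, but does not show that the particles are infectious, carry complete genes or can transfer resistance.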